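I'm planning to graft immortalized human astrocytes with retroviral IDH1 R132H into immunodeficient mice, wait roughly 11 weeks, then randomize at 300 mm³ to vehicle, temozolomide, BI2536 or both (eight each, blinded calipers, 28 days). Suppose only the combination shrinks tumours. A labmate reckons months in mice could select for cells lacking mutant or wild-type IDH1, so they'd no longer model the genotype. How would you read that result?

Your labmate's mechanism is possible, so it helps to put rough numbers on it. A 300 mm³ tumour holds perhaps 100 to 300 million cells. Assuming you inject a few million, that is about five to eight net doublings in 77 days, although cell death and poor engraftment would increase the actual divisions. A variant starting at 1% needs a hundredfold relative expansion to reach half the tumour. That means an extra 0.06 per day in growth rate, about as much as the whole graft's average net rate. A rare new deletion would need considerably more.

Is such an advantage likely? Wild-type IDH1 supports 2-hydroxyglutarate production by the mutant, and allele loss does occur in patient-derived glioma cells. Your astrocytes, however, carry an integrated mutant transgene on top of their endogenous wild-type copies, so losing one wild-type allele would still leave a partner. Transgene loss or silencing is easier, but R132H helps transform immortalized astrocytes, so there is little reason to expect a large advantage from losing it early. It may become dispensable later, but dispensability alone does not drive a takeover. Patchy expression is plausible, while replacement across most independent grafts is unlikely. Randomizing after establishment also keeps such drift from systematically favouring the combination arm.

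I would read the result as evidence that BI2536 plus temozolomide causes regression in this IDH1-mutant astrocyte model where neither drug alone does at those doses. R132H staining and a 2-hydroxyglutarate measurement on vehicle tumours would readily answer your labmate, and I would expect both to be positive. Claiming that the benefit depends on mutant IDH1 would require a matched wild-type comparison, but the combination result stands without one.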